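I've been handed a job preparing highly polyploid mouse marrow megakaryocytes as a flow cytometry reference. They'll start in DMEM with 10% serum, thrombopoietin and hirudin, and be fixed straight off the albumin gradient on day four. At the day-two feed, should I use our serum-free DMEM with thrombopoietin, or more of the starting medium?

Using one medium throughout makes me pause, because a stimulus for cycling can obstruct a later task that needs cells at rest. In proplatelet assays, dropping serum after enrichment can improve yield, apparently by keeping mature cells in G1. That isn't seen in every lab, and I'd verify it side by side for such an assay.

But the conflict needs a later task, and my cells have none. They'll be fixed as soon as they're enriched. All I want is repeated endomitosis, which an early arrest could curtail. I'll feed with the starting medium, containing 10% serum, 50 ng/mL thrombopoietin and 100 U/mL hirudin, and fix on day four.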